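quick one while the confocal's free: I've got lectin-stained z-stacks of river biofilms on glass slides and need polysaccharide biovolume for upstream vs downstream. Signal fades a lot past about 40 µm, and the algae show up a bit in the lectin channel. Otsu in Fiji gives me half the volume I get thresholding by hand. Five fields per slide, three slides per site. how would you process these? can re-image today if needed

I'd re-image today, then compare the same reliably imaged depth at both sites with one threshold rule, since thresholding can't recover lost signal.

1. Scan sequentially, adding a chlorophyll channel (633 nm excitation, roughly 660 to 720 nm emission) and narrowing the lectin window. Use a water immersion objective if available, with identical, nonsaturating settings throughout.
2. Image unstained biofilm from each site to measure algal signal in the lectin channel.
3. Subtract the chlorophyll channel, scaled using those controls. With no unstained slide, mask the algae instead, accepting some loss of surface polysaccharide.
4. Plot intensity against depth and crop where it drops, probably 35 to 40 µm into the biofilm. Call this outer-layer biovolume and record total thickness separately. Full depth may need cryosections.
5. Otsu is probably discarding dim matrix. Set a fixed threshold near the 99.5th percentile of the corrected unstained controls, or try Li on the whole-stack histogram. Check overlays blind to site.
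6. Multiply positive voxels by voxel volume and divide by field area. Report it as lectin-binding glycoconjugate in µm³/µm².
7. Average the five fields per slide, giving n = 3 per site.

Rerun with the threshold 20% higher and lower. If the site difference holds, the exact cutoff matters much less.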